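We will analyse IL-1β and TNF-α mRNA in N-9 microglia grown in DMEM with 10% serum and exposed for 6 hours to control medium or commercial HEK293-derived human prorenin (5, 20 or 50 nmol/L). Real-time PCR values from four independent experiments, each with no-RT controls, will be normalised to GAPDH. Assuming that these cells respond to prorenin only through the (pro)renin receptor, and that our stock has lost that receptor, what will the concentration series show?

With the receptor absent and no other route available, prorenin itself cannot induce either transcript. Any trend would have to come from something else that distinguishes treated wells from control medium. Serum and handling are shared, but whatever accompanies the protein rises with dose and would not cancel against the control.

Endotoxin is the most relevant candidate, since N-9 cells respond to it through TLR4 independently of the (pro)renin receptor, and serum assists that response. At roughly 50 kDa, 50 nmol/L prorenin is about 2.5 μg/mL. Clear induction would probably need lipopolysaccharide at roughly 0.1 to 1 ng/mL, corresponding to about 0.4 to 4 EU per microgram of protein. A lot near a loose specification of 1 EU/μg could therefore register at the highest dose. However, HEK293 expression removes the bacterial source that makes E. coli products troublesome, leaving only incidental contamination. A reasonably clean lot at 0.01 to 0.1 EU/μg would supply roughly 2.5 to 25 pg/mL at most, which should do little. Nothing given suggests a contaminated lot, and its certificate offers a simple check.

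The protein's storage buffer is also missing from the control medium, but ordinary saline formulations diluted to these concentrations are unlikely to induce cytokines. Likewise, without receptor signalling there is little reason for GAPDH to shift with dose over six hours, so normalisation should not create a trend.

The series should therefore be essentially flat. IL-1β and TNF-α mRNA at 5, 20 and 50 nmol/L should remain near the basal control level, at about onefold after GAPDH normalisation, with no concentration dependence beyond ordinary experimental scatter.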